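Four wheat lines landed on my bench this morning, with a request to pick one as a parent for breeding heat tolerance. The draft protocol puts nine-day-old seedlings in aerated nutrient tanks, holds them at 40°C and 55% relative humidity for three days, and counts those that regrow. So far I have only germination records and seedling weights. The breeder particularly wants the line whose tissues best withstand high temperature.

Ordinarily I would pick the best survivor from that one cabinet, but that could reward thrifty water use when the breeder wants resilient tissue. Leaves can spend water faster than immersed roots supply it. Young rice can die this way over days of heat, which is why very humid air can save it despite hindering cooling. That evidence is narrow, and I must find out whether wheat behaves likewise.

So my main change is to run every line in nearly saturated air as well as at 55%. After finding a duration that gives partial survival, I want three separate runs, roughly 50 plants per group, and ten days for regrowth.

Through at least the first 36 hours, I'll weigh leaves fresh, after overnight soaking, and after drying. Relative water content is 100 × (fresh − dry)/(soaked − dry). Leaf and tank thermocouples will show whether cooling matters more in wheat.

A line that stays wetter at 55% and loses its lead in humid air probably wins by conserving water. One that leads in both is my better candidate.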